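Gait analysis is supposed to tell you how weak a mouse is. After spinal cord compression, though, the animals that swim better can take the shorter steps, probably because they hurt more and are guarding their paws.

Electrode grids are supposed to tell you how fast brain waves travel. On a coarse grid, complicated waves look too fast, probably because averaging cancels delays running in different directions. In each case a bystander, pain or complexity, gets into the measurement and can overturn the ranking.

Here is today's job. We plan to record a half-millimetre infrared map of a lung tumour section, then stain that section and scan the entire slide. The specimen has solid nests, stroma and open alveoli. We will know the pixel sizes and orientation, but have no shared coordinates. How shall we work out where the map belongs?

We must score thousands of windows, so ask what else varies among them that might buy a high mark. Those alveoli, and the specimen's edges, contain bare glass. And it is a known property of mutual information, the obvious score, that tissue falling consistently on glass earns credit. Glass is our bystander. Even with a class of its own, it attracts the match, and tumour spectra could end up labelled as alveolar wall.

We can't just discard airy windows, since the right one may be among them. Instead, mark background in both images, from raw absorbance and near-white stain pixels. Divide the remainder into eight spectral and ten stain clusters. Call the fraction where only one image shows background m, and where both do, b. Now maximize restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), whose last term is zero when b is. It leaves tissue correspondences open and charges gently for tissue against background. Begin with α at 0.25, and inspect the overlay.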